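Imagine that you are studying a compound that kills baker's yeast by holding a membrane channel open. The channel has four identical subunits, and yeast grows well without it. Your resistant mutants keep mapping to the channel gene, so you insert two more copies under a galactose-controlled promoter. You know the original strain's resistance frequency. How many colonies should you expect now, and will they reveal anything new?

You will be tempted to cube the frequency. But think about what a broken subunit does. If it still binds its neighbors and cannot finish assembly, it wastes their contribution too. A single unremarkable missense change may then rescue the cell, and your extra genes may buy no reduction at all.

So budget with the old number: colonies equal cells plated times the original frequency. This reasoning rests on limited bacterial evidence, so check it with small selections from independent cultures of both yeasts before scaling up.

Next, ask which gene supplies the protein while the compound is present. Measure channel protein in both strains, with and without galactose, each treated and untreated. If treatment strongly induces the native gene, a mutation there could spoil nearly every channel. A mutation in a quieter copy could give partial resistance, which you might mistake for a new target.

Finally, group your isolates by resistance level and sequence each copy and promoter separately in samples from every group. Save genome sequencing for those with all copies intact.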